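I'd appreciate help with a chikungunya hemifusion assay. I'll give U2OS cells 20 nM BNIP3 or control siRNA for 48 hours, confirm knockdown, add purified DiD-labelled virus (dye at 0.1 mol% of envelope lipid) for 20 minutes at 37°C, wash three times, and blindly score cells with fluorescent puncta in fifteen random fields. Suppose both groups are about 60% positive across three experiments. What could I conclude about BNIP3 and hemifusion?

Let's ask what makes a spot bright. DiD reports hemifusion when it starts crowded enough to quench itself, then brightens on dilution into the endosomal membrane. That generally takes a few mol%. At 0.1 mol%, we have one dye per thousand lipids, roughly 25 nm apart, whereas quenching works over a few nanometres. Our virions are already fluorescent, and lipid mixing will barely brighten them.

Could unfused particles then account for much of the score? After 20 minutes at 37°C, many will be attached or endocytosed, and washing removes neither reliably. They could supply the whole 60%, even with fusion completely blocked. Spontaneous dye transfer is a lesser worry, because DiD's long chains make exchange slow over this period.

So we can conclude only that similar fractions of cells bind or take up virus, leaving BNIP3's effect on hemifusion untested. We should relabel at a self-quenching density, confirm strong dequenching with detergent and retained infectivity, and set the brightness threshold using cells treated with ammonium chloride or bafilomycin to block fusion. With the present virus, we would expect those blocked cells to score nearly as positive as the rest.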